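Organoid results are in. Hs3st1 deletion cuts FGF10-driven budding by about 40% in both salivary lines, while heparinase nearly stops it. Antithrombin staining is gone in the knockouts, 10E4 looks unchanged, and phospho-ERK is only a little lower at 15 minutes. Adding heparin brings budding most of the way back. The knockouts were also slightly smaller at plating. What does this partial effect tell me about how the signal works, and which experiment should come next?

Most likely, Hs3st1's products strengthen or prolong FGF10 signaling, while the remaining heparan sulfate supports the rest. That remaining budding may still need 3-O-sulfation, because antithrombin recognizes only certain motifs and others can persist, even without detectable transcripts for other Hs3st enzymes. Heparin rescue fits, but doesn't establish 3-O specificity.

Next, I'd run an FGF10 dose response, from about a quarter to four times your usual dose, in size-matched organoids, because smaller starting size alone could reduce budding. Count buds per organoid and measure phospho-ERK at 15 minutes, 1 hour and 6 hours, plus Etv4 and Etv5 at 24 hours.

If size matching erases the gap, suspect an earlier growth defect. Rescue by extra FGF10 suggests reduced sensitivity, while faster ERK decay points to signal duration. If signaling is normal, examine progenitor numbers and proliferation. Then confirm by re-expressing active versus catalytically inactive Hs3st1. If you later need to know how much 3-O-sulfation remains, use LC-MS/MS that includes the lyase-resistant tetrasaccharides, which routine disaccharide analysis misses.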